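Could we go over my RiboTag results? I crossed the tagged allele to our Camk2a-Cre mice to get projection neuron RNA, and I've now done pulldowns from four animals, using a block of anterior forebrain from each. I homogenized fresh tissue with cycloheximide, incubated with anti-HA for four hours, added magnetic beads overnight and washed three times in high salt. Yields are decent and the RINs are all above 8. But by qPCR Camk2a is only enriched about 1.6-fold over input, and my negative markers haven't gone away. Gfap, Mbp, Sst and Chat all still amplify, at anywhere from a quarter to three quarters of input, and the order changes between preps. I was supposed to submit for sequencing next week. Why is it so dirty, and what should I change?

Your pulldowns may be better than they look. Camk2a-Cre cells supply much of the RNA in anterior forebrain, so there's little room for enrichment: if they contribute 60% of the input, the ceiling is about 1.7-fold. The negative markers do suggest background, though some will always amplify. I'd consider three causes:

1. Nonspecific carryover is likeliest, because unrelated markers all persist and their order changes. Overnight bead incubation is standard, but gives RNA and myelin time to stick. Keep homogenates at about 3 to 5% weight per volume, spin at 10,000 g for ten minutes, and preclear with beads for an hour. After the antibody, capture for one to two hours. Wash four or five times for five minutes in cold 300 mM KCl buffer, moving to a fresh tube for the last wash.

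2. qPCR noise could explain the shuffling, especially for a scarce transcript like Chat. Use equal RNA amounts measured by fluorescence, two reference genes and no-RT controls, and distrust ratios from Cts above about 32.

3. The tag may be expressed outside your target cells. Camk2a-Cre can recombine in the germline, especially through males, although that should leave little depletion at all. Check ear DNA for the recombined allele and stain a section for HA. Chat may also be a poor negative marker, because the BAC Camk2a-iCre line recombines in most striatal cholinergic interneurons. Other lines may differ, so co-stain striatum for HA and ChAT. If those cells are tagged, their RNA will remain however well you wash, so judge background by Gfap and Mbp.

The quickest test is to process a Cre-negative RiboTag littermate alongside a positive, splitting each lysate between the old and revised protocols. If the negative gives more than roughly a tenth of the positive's yield, background is substantial. If it's nearly empty and the qPCR is sound, look hard at the HA staining. Add Slc17a7 as another positive, and Ppp1r1b because your block probably includes tagged striatal projection neurons.

I'd delay submission a week or two for this, aiming for consistent glial depletion of around fivefold or better. If you can't, sequence the existing samples with matched inputs. They should identify enriched transcripts, but won't establish that weakly detected genes come from projection neurons.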